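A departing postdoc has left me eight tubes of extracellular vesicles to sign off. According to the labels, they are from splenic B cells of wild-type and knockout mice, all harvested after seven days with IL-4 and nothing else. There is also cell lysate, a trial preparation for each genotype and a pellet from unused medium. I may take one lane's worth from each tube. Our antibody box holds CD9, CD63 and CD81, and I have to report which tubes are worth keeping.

The detail that decides this is "IL-4 and nothing else." Those three antibodies are not equivalent here. I can expect CD9 from such cultures, but CD81 generally needs LPS to give a strong vesicle band, and CD63 needs both LPS and IL-4. If I spent my only lane on either, I could not tell a bad tube from a good one with little marker.

CD9 it is. Support for this pattern is modest, and the knockout might behave differently, so I will check all three antibodies on the trial preparations before touching the tubes.

If CD9 holds up in both genotypes, I will load 10 µg per tube without reducing agent, adding lysate and the unused-medium pellet to reveal any serum CD9. Once Ponceau looks even, I will divide the membrane at 50 kDa for CD9 underneath and calnexin on top.

Keepers need CD9 well above medium and no calnexin, with the lysate calnexin-positive. Should CD9 be absent, I will test a known positive before writing anything off.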